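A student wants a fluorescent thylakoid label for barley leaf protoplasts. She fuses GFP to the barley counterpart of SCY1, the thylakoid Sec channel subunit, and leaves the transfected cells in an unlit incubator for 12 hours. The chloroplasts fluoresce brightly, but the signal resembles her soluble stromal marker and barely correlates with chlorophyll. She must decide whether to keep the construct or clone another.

**1. Why would discarding the construct be premature?**

Without light, import can succeed while thylakoid delivery stalls. Her images may therefore show a usable label that has stopped partway. This behavior is known from overexpressed Arabidopsis SCY1, and barley needs its own check.

**2. Which experiment should decide?**

She should divide washed, transfected cells in W5 between a plate under growth lights and a dark plate, keeping both at 22 °C for 12 hours. Incubation should coincide with the seedlings' day, which for overnight work means reversing their 12-hour light and dark periods. Both conditions need the stromal control and a co-transfected inner envelope marker. She then correlates GFP with chlorophyll and the envelope marker in around 16 cells from each.

**3. What outcome would justify keeping it?**

Chlorophyll correlation should climb from near zero in darkness to roughly 0.7 in light, with the stromal control remaining separate. She could then use the label in illuminated cells. If it stays stromal on both plates, darkness alone does not explain the failure.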